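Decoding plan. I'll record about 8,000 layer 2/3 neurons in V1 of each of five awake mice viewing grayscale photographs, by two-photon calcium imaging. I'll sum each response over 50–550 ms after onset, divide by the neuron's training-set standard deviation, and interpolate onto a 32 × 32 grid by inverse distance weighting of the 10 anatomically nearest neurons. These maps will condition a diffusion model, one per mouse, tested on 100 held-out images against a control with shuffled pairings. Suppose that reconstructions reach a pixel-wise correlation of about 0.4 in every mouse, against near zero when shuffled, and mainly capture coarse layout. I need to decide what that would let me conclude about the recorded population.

The natural reading is that the recorded population carries information about the coarse spatial layout of photographs, and that the mapping generalises to images the decoder has never seen.

Could the interpolation undermine this? About 8,000 neurons are reduced to 1,024 grid values, and neighbouring cells in mouse V1 often prefer different orientations, so averaging will blur some of their selectivity. However, neighbours share roughly the same receptive field location, so the retinotopic pattern should survive. Averaging can also only lose stimulus information. Had it erased the differences between images, held-out performance would have fallen to the shuffled level, whereas it reaches about 0.4 in all five mice. The shuffled control also shows that the diffusion model's image prior cannot produce that score alone.

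The reading holds. I can conclude that layer 2/3 activity in the first half second or so after onset contains decodable information about coarse image layout, reproducibly across animals. That performance is a lower bound on what the population encodes, which may include finer detail.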